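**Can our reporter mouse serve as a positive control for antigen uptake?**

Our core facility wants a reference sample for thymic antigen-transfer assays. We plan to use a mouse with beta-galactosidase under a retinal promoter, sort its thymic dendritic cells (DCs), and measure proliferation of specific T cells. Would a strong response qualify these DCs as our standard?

Not by itself, because DCs making the antigen would also stimulate. Promoters don't guarantee confinement: RIP-mOVA mice show Ova transcripts in several thymic antigen-presenting subsets, while RIP-OVAhi mice show them only in mature medullary epithelium. That may or may not apply to your transgene.

Run lacZ RT-qPCR on sorted DCs and mature medullary epithelial cells, adding nontransgenic and no-reverse-transcriptase controls and an epithelial marker for carryover. Adopt the standard if only the epithelium is positive and DCs still present. If DCs carry the RNA, exclude sense-strand expression or pick another mouse.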